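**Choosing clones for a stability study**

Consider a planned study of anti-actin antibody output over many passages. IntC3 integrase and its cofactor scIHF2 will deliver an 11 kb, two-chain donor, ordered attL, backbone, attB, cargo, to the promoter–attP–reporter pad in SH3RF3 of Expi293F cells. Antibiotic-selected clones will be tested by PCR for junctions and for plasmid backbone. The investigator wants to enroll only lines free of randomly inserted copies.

Rejecting every backbone-positive clone as a random integrant would eliminate most targeted lines. In this system, those lines predominantly contain the whole donor, joined through its attL site: promoter–attP–backbone–attB–cargo–attL–reporter. They also fail a screen limited to attB junctions.

Test both entry routes by pairing a pad promoter primer with backbone and cargo-start primers in separate reactions. Sequence both insert boundaries, confirm the interior by PCR, and look for extra copies by Southern blot. Enroll verified single-copy clones, including those with backbone at the pad.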